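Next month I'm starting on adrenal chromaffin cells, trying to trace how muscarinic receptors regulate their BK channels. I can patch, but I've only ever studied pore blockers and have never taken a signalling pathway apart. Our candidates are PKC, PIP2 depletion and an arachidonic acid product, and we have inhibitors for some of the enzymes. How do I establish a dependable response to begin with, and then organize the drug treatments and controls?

Start with perforated-patch recordings, since conventional whole-cell dialysis can wash out the signalling.

1. Establish the response. Step from −70 mV to 0 mV briefly to load calcium, then to +80 mV, every 15 seconds. After three stable minutes, perfuse 10 µM oxotremorine-M for a minute and wash. Confirm block by 1 µM atropine, and define BK current with 1 µM paxilline.
2. Check whether calcium explains it. Muscarinic receptors can inhibit calcium channels and release stores, so measure calcium current and repeat after 1 µM thapsigargin.
3. Screen each branch. Try 1 µM bisindolylmaleimide I for PKC and 10 µM AACOCF3 for phospholipase A2, preincubating for 15 minutes. If PIP2 depletion matters, 10 µM wortmannin should impair recovery, whereas 100 nM shouldn't.
4. Confirm any hit independently. Mimic PKC with 100 nM PMA against an inactive phorbol, or apply diC8-PIP2 to inside-out patches. For the lipid branch, try 10 µM arachidonic acid, then cyclooxygenase, lipoxygenase and P450 inhibitors.

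Interleave vehicle and inhibitor dishes from every preparation, aiming initially for eight to ten cells per group across at least four animals. Use cells as their own controls only if two agonist applications give matching responses.

Always watch each inhibitor alone first, because many affect BK directly. If two each give partial block, combine them, as the pathways may act together.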